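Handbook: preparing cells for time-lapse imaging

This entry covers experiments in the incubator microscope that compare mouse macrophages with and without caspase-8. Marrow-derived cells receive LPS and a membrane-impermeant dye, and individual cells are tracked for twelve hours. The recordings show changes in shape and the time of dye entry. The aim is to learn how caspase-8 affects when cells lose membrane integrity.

1. Choose Casp8 flox/flox LysM-Cre marrow. Flox/null progenitors, one excision from deficiency, may die young, leaving only escapers to film.
2. Supply 100 ng/mL recombinant M-CSF. L929 medium is variable, and pairing it with flox/null marrow risks yielding no knockouts.
3. Grow cells without necroptosis blockade, which would interfere with the death being recorded.
4. Before imaging, compare yield with Cre-negative controls and test sister wells by PCR and immunoblot. Healthy appearance cannot establish deletion, the early-death explanation is tentative, and other laboratories have had mixed outcomes.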